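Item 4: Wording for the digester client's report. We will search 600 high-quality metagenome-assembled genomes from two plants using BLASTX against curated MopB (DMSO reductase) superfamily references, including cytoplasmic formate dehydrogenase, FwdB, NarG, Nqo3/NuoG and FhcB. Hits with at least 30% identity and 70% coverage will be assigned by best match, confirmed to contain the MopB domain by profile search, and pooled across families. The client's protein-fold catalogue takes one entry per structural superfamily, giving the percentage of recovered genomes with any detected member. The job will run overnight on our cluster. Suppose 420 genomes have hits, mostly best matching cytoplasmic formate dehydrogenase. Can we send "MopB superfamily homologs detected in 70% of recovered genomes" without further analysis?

What could put a genome among those 420 without its having a MopB member? My first thought is misassignment, since a best match at 30% identity is weak evidence for a particular family. Something labelled cytoplasmic formate dehydrogenase could really be FwdB, NuoG or an uncharacterised relative. But those all belong to the same superfamily, and the hits are pooled, so exchanging labels leaves the genome count untouched.

I also wonder about members that lack the usual chemistry. Nqo3/NuoG is a complex I subunit without the molybdenum cofactor, and FhcB is likewise a noncatalytic relative. Including them would undermine a claim about formate oxidation or molybdoenzyme prevalence. This client catalogues folds, however, so they belong in the total, and the word homologs promises no activity.

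A more direct false positive would be an unrelated protein aligning through a shared iron-sulfur region. The 70% coverage requirement makes that unlikely, and the profile search checks for the MopB domain itself. A misbinned contig could credit the occasional wrong genome, but in high-quality assemblies I see no reason for that to shift the figure materially for such a widespread superfamily.

In the other direction, divergent members or assembly gaps could leave true carriers among the remaining 180, and the recovered genomes need not represent everything living in the two plants. The sentence already accommodates both limits by saying detected and recovered genomes. Each genome counts once, and 420 out of 600 is 70%. Building trees would refine family names that the catalogue never uses.

Yes, I would send "MopB superfamily homologs detected in 70% of recovered genomes" as written, without further analysis. I am confident the planned search supports that statement.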